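One fucose, at the base of a sugar chain, helps a variant of alpha-1-antitrypsin trap the enzyme elastase. Clip the sialic acids from the chain's ends to simplify a mass spectrum, and that help vanishes, though the fucose stays. It probably acts by steering those ends. So a feature can survive simplification while its contribution to binding does not.

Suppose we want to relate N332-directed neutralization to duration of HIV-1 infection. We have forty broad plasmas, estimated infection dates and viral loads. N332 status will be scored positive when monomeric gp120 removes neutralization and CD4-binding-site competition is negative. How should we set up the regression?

Before choosing a model, notice that the outcome is measured on a reduced copy of the target. Like the trimmed inhibitor, gp120 keeps the sugar of interest, but its glycan processing and neighbours may differ from those on a virion. Possibly for that reason, some N332-dependent plasmas are barely depleted. Our regression would treat them as negatives.

Weak depletion, then, cannot define N332 absence. It may miss half of these responses or none, as cohorts disagree. Test all forty on single and double supersite glycan knockouts, and check how often adsorption gives a different answer. Then fit the model with N332 status defined by titer losses in more than three virus backgrounds.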